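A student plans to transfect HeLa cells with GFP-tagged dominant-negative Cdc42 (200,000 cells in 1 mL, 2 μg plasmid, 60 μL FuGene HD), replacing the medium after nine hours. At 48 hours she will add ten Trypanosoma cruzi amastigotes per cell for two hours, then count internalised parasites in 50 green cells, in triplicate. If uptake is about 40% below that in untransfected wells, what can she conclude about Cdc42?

She can conclude that the transfected cells took up fewer parasites, but she cannot yet attribute this to Cdc42.

The green cells differ from untransfected cells in reagent exposure, plasmid uptake and GFP expression, as well as in Cdc42 activity. Here the reagent is a substantial concern. She is using 30 μL per μg of DNA, roughly ten times the usual ratio, and it makes up about 6% of the medium for nine hours. That is likely to stress or kill cells, and survivors may still have altered membranes and actin at 48 hours. Because amastigote entry depends on host actin, this could plausibly reduce uptake by 40% on its own. Triplicates would simply reproduce the bias.

She should titrate the reagent, starting near 6 μL, check viability, and compare against GFP-only cells transfected identically and matched for brightness. Non-green cells in the same wells provide a useful additional check on reagent exposure. If the reduction persists against GFP alone in independent experiments, it would support a role for Cdc42 signalling in uptake.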